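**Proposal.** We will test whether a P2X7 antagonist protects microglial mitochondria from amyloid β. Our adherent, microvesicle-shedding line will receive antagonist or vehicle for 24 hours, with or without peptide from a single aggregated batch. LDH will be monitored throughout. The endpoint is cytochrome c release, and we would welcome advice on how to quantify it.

**Review.** Variable peptide aggregation is the usual objection, but a single batch answers it. My concern is that the intervention could affect both the filling and the emptying of a pool. When removal changes, the level stops tracking supply. At repaired DNA breaks in yeast, for example, a chemical mark on new histones barely rises unless its erasing enzymes are inhibited, probably because they remove it as it arrives.

Your antagonist could likewise let cytochrome c accumulate in the cytosol, making a protective drug look useless or harmful. Amyloid-treated microglia appear to export this protein in microvesicles, with P2X7-dependent loading. That evidence comes from differing lines, so the drug's effect needs checking.

Please make the endpoint percentage loss of mitochondrial cytochrome c, normalised to COX IV, comparing each arm with its own peptide-free control. Collect vesicles even if LDH stays low, using 800 × g to remove cells and then 10,000 × g. If the drug reduces export, their cytochrome c per cell should fall.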